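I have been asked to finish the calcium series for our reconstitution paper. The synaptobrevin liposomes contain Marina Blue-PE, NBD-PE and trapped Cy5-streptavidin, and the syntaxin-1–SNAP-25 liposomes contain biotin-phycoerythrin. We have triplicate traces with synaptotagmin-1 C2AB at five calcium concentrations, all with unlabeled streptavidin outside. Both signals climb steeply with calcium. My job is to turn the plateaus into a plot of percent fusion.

Before I label that axis, I need to know whether the plateaus survive moving the probes. With C2AB, both signals can be strong in our arrangement and much weaker in the reverse one. Triplicates only repeat the arrangement, and external streptavidin only deals with leakage.

So I need four fresh batches. Two will reproduce our current pair. The other two will be syntaxin-1–SNAP-25 liposomes with both lipid dyes and Cy5-streptavidin, and synaptobrevin liposomes with biotin-phycoerythrin. I will check that corresponding batches match in size, lipid concentration, protein incorporation and probe spectra, with and without detergent, since a poor batch could mimic a labeling effect. Then I will run both pairs side by side at every calcium concentration, across independent preparations.

The plot gets a separate curve for each orientation. If they differ by more than preparations do, neither curve is percent fusion, and nor is their average. I would suspect dye transfer or repeated fusion by a few liposomes, though both are unproven. If they agree, I still need to calibrate the signals.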